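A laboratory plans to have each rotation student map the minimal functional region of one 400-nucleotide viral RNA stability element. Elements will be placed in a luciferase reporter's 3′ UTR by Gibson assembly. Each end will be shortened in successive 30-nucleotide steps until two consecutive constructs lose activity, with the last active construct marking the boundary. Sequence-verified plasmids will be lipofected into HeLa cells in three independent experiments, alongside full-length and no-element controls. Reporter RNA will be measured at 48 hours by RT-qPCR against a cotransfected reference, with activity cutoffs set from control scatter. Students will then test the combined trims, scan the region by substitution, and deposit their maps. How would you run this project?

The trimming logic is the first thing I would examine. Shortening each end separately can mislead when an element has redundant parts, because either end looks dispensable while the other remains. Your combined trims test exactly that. The stopping rule makes a different assumption, that activity once lost cannot return with a deeper cut. Must that hold for a folded RNA? Each cut leaves a remnant as well as removing sequence. If it takes away one side of a dispensable hairpin, the stranded side may pair with the core and disable it. Removing the rest could then restore activity.

Two failures would guard against this only if they were independent. Viral RNA domains can span a hundred nucleotides or more, so several successive 30-nucleotide cuts could fail for the same reason. Replicates would repeat the result, and the combined trims would pass because they retain the whole domain. I cannot say how often this will happen, but an affected student would deposit an oversized region and spend the substitution scan on dispensable sequence.

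The reporter assay and controls are reasonable, so I would change only the trimming rule. Build the series across the whole element from each end, about a dozen constructs per direction, and test them all regardless of intervening failures. Set each boundary from the shortest reproducibly active construct, then combine the trims and scan that region.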